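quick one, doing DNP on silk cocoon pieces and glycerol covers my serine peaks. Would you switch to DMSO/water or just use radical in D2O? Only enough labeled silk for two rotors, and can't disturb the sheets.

I'd use radical in D2O with about 10% H2O for the first rotor. Water leaves the existing beta sheets in cocoon silk intact and adds no carbon background. Enhancement may be lower without a glass former, but fibrous solids often work well when barely wet, because the radical stays on their surfaces. DMSO would also clear the serine region, but its signal near 40 ppm sits close to glycine C-alpha at about 43 ppm, and it adds another solvent that could affect the less ordered regions.

Start with 10 mM AMUPol at roughly 0.5 to 1 microliter per milligram of silk. Cut the pieces small without grinding, wet them evenly, and leave them sealed in the fridge for 30 to 60 minutes. They should be damp with no free liquid, since bulk ice pushes the radical into concentrated pockets. Pack snugly and cool promptly. Avoid heat and alcohols, which can change the sheet content.

Try this on unlabeled cocoon first, so neither labeled rotor is spent on optimization. Natural-abundance carbon CP should be enough to measure the buildup and compare signal per unit time. Also compare the alanine C-beta lineshape before and after wetting, at the same temperature, to check that the conformation has survived. Water can mobilize the amorphous regions and sericin even when the sheets are unchanged.

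If the signal is too weak, use the second rotor with carbon-13-depleted, deuterated glycerol in the usual 60:30:10 glycerol, D2O and H2O mixture, and blot off the excess. That keeps the good glass while removing most of the overlap. If your silk has adjacent carbon labels, a double-quantum filter will suppress natural-abundance glycerol and could rescue the sample you already have, so try that before repacking.

Unless the cocoon is degummed, remember that its sericin coat is rich in serine and closest to the radical. It may be overrepresented at short recycle delays, so compare a short and a long delay before assigning those peaks to fibroin.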